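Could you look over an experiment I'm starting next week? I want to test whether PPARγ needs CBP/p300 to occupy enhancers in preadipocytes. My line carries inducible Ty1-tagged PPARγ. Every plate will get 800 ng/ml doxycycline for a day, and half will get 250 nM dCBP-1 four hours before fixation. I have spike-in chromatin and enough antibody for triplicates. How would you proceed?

I would settle the doxycycline doses first. Even four hours of degrader may increase your transgene's expression, letting surplus PPARγ cover up weaker binding despite the spike-in. This isn't established across cell types, so rehearse your schedule and measure nuclear Ty1 by quantitative western. Keep control plates at 800 ng/ml and give degrader plates 200, 400, 600 or 800 ng/ml. Choose whichever reproduces the control protein level, refining the series if necessary. Run your triplicates at that pair of doses, and reserve cells from each to verify equal PPARγ and CBP/p300 loss.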